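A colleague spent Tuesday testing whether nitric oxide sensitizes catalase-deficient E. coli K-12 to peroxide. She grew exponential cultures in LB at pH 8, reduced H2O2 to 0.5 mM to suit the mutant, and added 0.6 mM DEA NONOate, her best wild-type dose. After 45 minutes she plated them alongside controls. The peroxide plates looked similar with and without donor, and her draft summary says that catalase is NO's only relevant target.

This is probably a false negative. NO also sensitizes by blocking respiration, an effect already saturated near 0.03 mM donor. With no catalase left to inhibit, the excess in 0.6 mM mainly protects and can offset that effect.

She should repeat with 0.06 mM donor and 0.5 mM H2O2, then add 0.15 and 0.6 mM donor and neighboring peroxide doses. Sensitization means combined survival falls below the product of the separate surviving fractions. Her claim needs its absence across all pairs. How NO protects remains unproven, but this repeat does not depend on knowing.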